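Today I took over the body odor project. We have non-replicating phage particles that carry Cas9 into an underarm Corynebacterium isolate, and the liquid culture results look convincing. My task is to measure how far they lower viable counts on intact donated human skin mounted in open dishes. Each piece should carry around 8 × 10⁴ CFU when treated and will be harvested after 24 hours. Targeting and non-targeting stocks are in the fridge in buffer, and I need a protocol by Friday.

A quick run straight from those tubes could label the particles inactive on skin when they are perfectly functional. A few microliters on an exposed surface may evaporate in 15 minutes or so. That might allow injection, but killing needs hours, during which the cells have to produce the nuclease and guide. Dried cells probably do that poorly, and I can't count on a 500-fold excess to rescue it. I need a hydrogel to hold water there.

I'll order a sterile, water-based one and read the ingredients, since cosmetic gels often contain preservatives. Then I'll test that the particles remain active in it and the isolate remains viable.

For dosing, 500 particles per cell times 8 × 10⁴ CFU comes to 4 × 10⁷ per piece. To fit that in 10 µL, I need 4 × 10⁹ per mL. I'll ease it into roughly 40 µL of gel right before application. Extra water could change how the isolate grows, so the non-targeting particles and a particle-free blank get exactly the same preparation.

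I'll use the positive-displacement pipette, spread over everything I inoculated, and leave the surface wet. With no animals, grooming and bedding aren't concerns, but evaporation is. On spare skin I'll log how long the layer stays moist and set that beside our liquid kill curve. If it falls short, I'll thicken the layer or lay non-absorbent film on all pieces, then rinse each film into its sample so that transferred cells aren't scored as dead.

The number I report will be mean log₁₀ CFU for non-targeting gel minus mean log₁₀ CFU for targeting gel. Should it be about zero, I'll revisit the moisture log before touching dose or guide.

I am extrapolating from sparse evidence with a temperate staphylococcal phage on mice, where better retention could also explain the benefit. My species, particles and skin all differ, so I'll include both stocks in plain buffer and find out whether gel matters here.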